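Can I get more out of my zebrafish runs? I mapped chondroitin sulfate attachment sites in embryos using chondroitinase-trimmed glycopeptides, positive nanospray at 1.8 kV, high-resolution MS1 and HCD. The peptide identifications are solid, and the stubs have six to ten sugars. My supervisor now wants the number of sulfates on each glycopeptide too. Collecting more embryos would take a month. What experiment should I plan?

Gently sprayed glycopeptides like these appear to keep most of their sulfates in positive MS1, with extensive loss coming later, during HCD. Your existing files should therefore suffice without a negative-mode experiment. Ignore the fragments when counting. Take the neutral monoisotopic precursor mass, subtract the peptide with its other modifications, 993.2809 for the unsaturated hexasaccharide and 379.1115 per further disaccharide, then divide by 79.9568. This has been established on just one setup, so overlay the traces of forms one sulfate apart. If they rise and fall exactly together, suspect source loss and report minimums.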